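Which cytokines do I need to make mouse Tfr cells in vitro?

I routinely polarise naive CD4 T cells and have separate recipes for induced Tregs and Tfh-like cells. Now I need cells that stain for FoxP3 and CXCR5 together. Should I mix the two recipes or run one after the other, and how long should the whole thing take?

Best answer: You need neither combination, as TGF-β gets you both markers. Activate on anti-CD3/anti-CD28-coated wells with TGF-β (try 5 ng/mL) plus anti-IFN-γ and anti-IL-4 (try 10 µg/mL each), all added immediately. Wait 3.5 days, and upwards of about 40% should coexpress them.

Leave IL-2 to the cells, because adding it loses CXCR5 and blocking it loses FoxP3. Skip IL-6 and IL-21 too. Tregs sorted from immunised mice cope with those, but cells converted in culture mostly end up FoxP3-negative. The yield is one lab's figure, so pilot it first.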